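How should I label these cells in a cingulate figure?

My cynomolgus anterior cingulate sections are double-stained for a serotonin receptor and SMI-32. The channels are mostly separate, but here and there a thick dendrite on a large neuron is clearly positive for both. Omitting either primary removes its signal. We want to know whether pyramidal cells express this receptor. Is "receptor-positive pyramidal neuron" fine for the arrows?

Treating SMI-32 as proof of pyramidal identity is common, but it also stains occasional big multipolar neurons, probably interneurons. The evidence is thin, yet such cells could explain all your arrows despite clean controls. Leave their type undetermined, without even "putatively pyramidal," until you have done two things. First, confirm in z-stacks that those dendrites belong to pyramidal somata with one main trunk pointing toward the pia. Second, repeat the same receptor staining with neurogranin, where true pyramidal expression should reappear. Multipolar shape plus no neurogranin overlap argues against your caption.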